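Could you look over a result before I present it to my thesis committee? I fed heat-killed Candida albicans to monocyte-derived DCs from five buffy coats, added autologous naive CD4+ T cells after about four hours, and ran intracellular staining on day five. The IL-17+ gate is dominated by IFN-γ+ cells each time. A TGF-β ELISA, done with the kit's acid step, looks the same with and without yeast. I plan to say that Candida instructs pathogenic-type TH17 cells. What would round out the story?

The share of IL-17+ cells making IFN-γ in these cultures depends heavily on how long the DCs were primed before meeting T cells. A few hours tends to give a large majority, whereas two days tends to give around one in five.

The likely reason is that TGF-β, which holds IFN-γ down, must be released from its latent form by integrin αvβ8 and MMP14. The β8 protein only emerges about eight hours after dectin-1 stimulation, so your T cells started ahead of it in all five preparations. Your ELISA cannot reveal this, because acid activates the latent pool and you read the total.

Here is what I would do.

1. Put your effort into a matched repeat with DCs primed for 48 h, primed for 3 h, or left unstimulated. Use one DC per naive T cell and restimulate on day five.
2. Run a reporter cell assay for active TGF-β across the priming period and at each T cell addition. This tells you whether you waited long enough, as 48 h is workable but unoptimized.
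3. Try reversing the 3 h phenotype with active TGF-β1 at 20 ng/ml. Look for co-producers falling to the long-primed level.
4. Try the converse at 48 h, using 5 µg/ml blocking anti-TGF-β receptor II. They should become the majority again.
5. Plot double positives divided by all IL-17+ cells, and show overall IL-17+ frequency too, since it may hide the switch.
6. Test sorted IL-17+ cells for IL10, MAF and PTGDS (non-pathogenic) against IFNG, TBX21, IL1R1 and CXCL3 (pathogenic). Neither profile establishes behavior in vivo.

Should the 48 h wells remain mostly double positive, look for blocked type I interferon signaling or surplus IFN-β.

For now, tell your committee: "DCs primed for four hours induced mainly IFN-γ+ TH17 cells, possibly because co-culture preceded TGF-β activation."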